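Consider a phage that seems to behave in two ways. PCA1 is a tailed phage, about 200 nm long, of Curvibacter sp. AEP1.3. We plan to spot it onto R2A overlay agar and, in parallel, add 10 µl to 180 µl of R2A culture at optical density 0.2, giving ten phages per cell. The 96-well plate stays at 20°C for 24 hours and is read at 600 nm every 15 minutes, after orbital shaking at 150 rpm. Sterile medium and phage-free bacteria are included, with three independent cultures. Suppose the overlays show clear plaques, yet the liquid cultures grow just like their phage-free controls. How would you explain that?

The obvious reading is that the bacteria are susceptible when they grow on agar and largely unsusceptible when they grow in broth. Clear plaques tell us that PCA1 can infect, multiply and lyse this strain. At ten phages per cell, efficient infection in liquid should produce a stall or fall in optical density, and even if resistant mutants later took over, readings every 15 minutes would catch the delay.

We might wonder whether shaking keeps the phage from attaching, since the overlays sit still. For that to explain the result, the moving liquid would have to prevent or break nearly every contact. Yet a 200 nm particle reaches its host by diffusion, and at that scale phage and cell are carried along together. The drag produced at 150 rpm is roughly in the sub-piconewton range, too weak to strip off a bound phage, and tailed phages are routinely propagated in cultures shaken at least this hard. Shaking cannot reasonably account for a complete lack of effect over 24 hours.

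We therefore keep the first explanation: susceptibility depends on how the host is growing. Most plausibly, cells on agar display a receptor that planktonic cells lack or mask, although a defence active in broth could give the same curves. Comparing adsorption to plate-grown and broth-grown cells would help us locate the block, but either way, growth on agar is what makes this host vulnerable.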